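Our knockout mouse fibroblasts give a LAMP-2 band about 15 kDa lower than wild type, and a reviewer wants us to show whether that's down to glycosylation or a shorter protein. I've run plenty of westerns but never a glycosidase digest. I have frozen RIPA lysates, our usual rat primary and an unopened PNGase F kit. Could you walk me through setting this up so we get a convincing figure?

Check your rat primary's clone first. GL2A7 can lose its mouse LAMP-2 signal after PNGase F, leaving blank lanes that you can't compare. This varies between labs, so test it in the pilot below, but if that's your clone, plan on an antibody against the unglycosylated LAMP-2A cytoplasmic tail, which detects only that isoform.

Digest both lysates and run them beside mock digests on one gel. These amounts are typical, but check your kit's instructions.

1. Prepare two tubes per genotype, each with 20 µg protein in 9 µl. RIPA is usually fine, and you can scale up for dilute lysates.
2. Add 1 µl of 10× denaturing buffer, heat at 95 °C for ten minutes and cool.
3. Add 2 µl each of 10× reaction buffer and 10% NP-40, plus 5 µl water. The NP-40 stops SDS from inhibiting the enzyme.
4. Add 1 µl PNGase F, or water for the mock, and incubate at 37 °C for one to two hours.
5. Add sample buffer, run a 10% gel and probe the whole membrane. Wild-type LAMP-2 should drop to roughly 40 to 50 kDa.

If the digested bands line up, N-glycosylation explains the difference. If a gap remains, add sialidase and O-glycosidase and sequence the cDNA before claiming a shorter protein, because LAMP-2 also carries O-glycans. A ladder or smear calls for more enzyme and time.

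Pilot this on wild type first, with LAMP-1 as a digestion control. If LAMP-1 shifts but LAMP-2 vanishes only with enzyme, use the tail antibody. For the figure, show all four lanes with markers and a loading control, and confirm with three independent lysate pairs.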